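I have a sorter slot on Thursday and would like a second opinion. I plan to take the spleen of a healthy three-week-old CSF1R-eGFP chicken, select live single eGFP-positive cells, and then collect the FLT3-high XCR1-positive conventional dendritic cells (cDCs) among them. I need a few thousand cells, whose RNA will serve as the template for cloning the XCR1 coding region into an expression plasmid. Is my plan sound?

Most people would begin with the green gate, as you have, and for this sort that is right.

It causes trouble when the aim is to count all splenic cDCs or to collect a representative sample of them. Some cDCs in this line have little or no fluorescence, and at three weeks an initial eGFP gate can discard about a fifth.

Your cells, however, are a source of template for cloning. You need a modest number of correctly identified cDCs, and the FLT3 and XCR1 gates that follow the green gate supply that identity. Leaving other cDCs behind makes no difference to the plasmid you end up with.

Put your effort into purity. Keep the viability gate strict, since the labelled XCL1 used to detect XCR1 can bind dead cells that lack the receptor. Collect only cells with high FLT3, because some macrophage-like cells stain weakly, and confirm the boundaries with fluorescence-minus-one controls. Write "eGFP-positive cDCs" on the tube, and sort on Thursday as planned.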